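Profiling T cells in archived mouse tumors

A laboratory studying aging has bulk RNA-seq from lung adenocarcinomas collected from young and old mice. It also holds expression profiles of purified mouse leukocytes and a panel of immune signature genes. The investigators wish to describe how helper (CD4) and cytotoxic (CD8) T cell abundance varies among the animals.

Model each tumor as a nonnegative combination of the leukocyte profiles, minimizing squared error on the linear scale. Then inspect the Pearson correlation between the CD4 and CD8 coefficients. A value of -0.3 or lower should be treated as a possible fitting artifact.

The reason is that squaring gives a handful of very abundant transcripts most of the influence. Because the two T cell profiles are alike, the fit accommodates these transcripts by inflating one coefficient at the other's expense. Discarding the highest reference genes offers incomplete protection, since a transcript may be extreme only in tumor tissue.

To correct a flagged fit, identify the most abundant remaining signature gene in every tumor. Eliminate all genes so identified from the whole dataset, references included, and solve again. Continue until the correlation exceeds -0.3, and carry those coefficients forward. Pool the subsets only if anticorrelation persists or discriminating markers are exhausted.

Document the eliminated genes and both correlations. The threshold is heuristic and better accuracy is not established, so compare the estimates with subset staining.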